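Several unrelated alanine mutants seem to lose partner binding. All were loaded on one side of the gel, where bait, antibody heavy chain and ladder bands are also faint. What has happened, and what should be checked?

This is most likely uneven transfer on that side of the blot. The ladder and heavy chain do not depend on your mutations, so their fading together points to a technical fault, and the binding result cannot yet be interpreted.

Stain the membrane with Ponceau S and, if you kept it, the gel with Coomassie, then work through these possibilities:

- Poor transfer leaves that side weak by Ponceau, often with protein remaining in the gel. A faint prestained ladder on the membrane itself supports this. Wet the membrane completely (methanol first for PVDF), roll out bubbles, replace flattened sponges and check that the cassette or plates press evenly. In a tank, buffer must cover the whole sandwich.
- Uneven detection is likelier if Ponceau staining is uniform and the ladder is faint only in the developed image. Reprobe with enough antibody solution to keep the membrane moving freely, and spread the substrate evenly. This may rescue the existing blot.

If transfer was at fault, rerun the remaining eluates with the order shuffled and wild type on both sides. You only need to repeat the immunoprecipitation if nothing is left, so load half of each eluate in future.

Quantify partner relative to captured bait on unsaturated exposures of the new blot, since normalising will not reliably correct patchy transfer. Any mutant that stays low wherever it is loaded deserves follow-up.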